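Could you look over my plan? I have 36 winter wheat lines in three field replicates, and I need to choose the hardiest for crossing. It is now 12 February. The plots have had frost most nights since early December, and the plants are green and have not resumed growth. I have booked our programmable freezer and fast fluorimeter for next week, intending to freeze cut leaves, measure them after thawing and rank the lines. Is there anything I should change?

Most people would cut leaves at the first convenient date, freeze them and rank the readings, and in your case that is right. It goes wrong when wheat is freshly hardened, because leaves that have met little natural frost tend to reflect whole-plant survival poorly. Your plants have had about ten weeks of frost and have not started growing, so keep your booking.

1. Collect about ten visibly undamaged leaves per line, spread over your three replicates. Bag them with ice to start the freezing.
2. Cool them in darkness from 0 to −18 °C at 1.5 °C per hour. Hold for four hours, then warm to 2 °C at the same rate.
3. Give them 30 minutes in the dark at room temperature. Under a saturating pulse, record Fo, F300 at 300 µs, FJ at 2 ms and Fm.
4. Work out φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
5. Rank the line means on TRo/CS = φPo × Fo, ETo/CS = TRo/CS × (1 − VJ), RC/CSo = TRo/CS × VJ/Mo and RC/CSm = RC/CSo × Fm/Fo. Higher values point to hardier lines.
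6. As routine quality control, correlate each of these with dissipation, DIo/CS = Fo − TRo/CS, across lines. With your sampling date, I would expect all four correlations to be negative, as they should be.
7. Check that all four also correlate positively with ETo/RC = (Mo/VJ)(1 − VJ). A missing relationship warns of field damage, although it does not by itself invalidate the ranking.

Those two checks were worked out in hindsight, so confirm your chosen parents with a whole-plant regrowth test. You have no reason to postpone the sampling or add further hardening.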